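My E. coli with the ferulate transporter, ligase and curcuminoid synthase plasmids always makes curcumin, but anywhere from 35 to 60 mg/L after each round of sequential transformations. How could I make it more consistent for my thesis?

Stop retransforming for each experiment and work from one frozen bank. Every sequential transformation passes the strain through a single colony, so the likeliest cause is clonal differences in plasmid copy number and expression.

Transform once, test eight to twelve colonies in triplicate, and freeze each from uninduced culture. Choose one that repeats well, check its plasmids by sequencing, and make 30 or more single-use glycerol aliquots. Keep all antibiotics present, use carbenicillin in place of ampicillin if relevant, and add 0.5% glucose to starters if your promoters are lac-controlled, since leaky transporter expression favours poor producers.

Then run that bank on three separate days. If the spread falls to around 10 to 15%, you're done. If not, standardise starter age, induction OD, ferulate timing and flask fill. Check the extraction too, because curcumin sticks to cells and degrades in light and at neutral to alkaline pH. Extract acidified whole culture with ethyl acetate, keep it dark, and compare duplicate extractions from one flask to see how much scatter is analytical.

Should the banked strain lose production, cotransform fresh cells and pool about ten colonies per starter. Whenever you transform sequentially, put the synthase in first, since transporter and ligase without it may trap CoA as a thioester even uninduced in rich medium, though this is untested for ferulate. For the thesis, include a reference strain in every run and confirm key comparisons with three independent clones.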